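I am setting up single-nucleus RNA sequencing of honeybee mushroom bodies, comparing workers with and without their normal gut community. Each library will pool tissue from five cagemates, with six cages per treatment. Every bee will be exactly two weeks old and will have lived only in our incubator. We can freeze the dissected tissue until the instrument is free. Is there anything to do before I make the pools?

Yes, freeze tissues individually and type every donor, because pooling is irreversible. Even incubator bees become nurse-like or forager-like by day 8, a distinction that can involve some ten times more brain genes than microbiota, particularly around the mushroom bodies.

Sample extra bees randomly. Profile cuticular hydrocarbons from their unwashed, gutted abdomens by gas chromatography–mass spectrometry, clustering them alongside hive nurses and foragers. Shrunken hypopharyngeal glands and lower weights support forager-like calls. Then build pools with matching state composition. If treatment itself shifts state frequencies, pool randomly and report adjusted and unadjusted results.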